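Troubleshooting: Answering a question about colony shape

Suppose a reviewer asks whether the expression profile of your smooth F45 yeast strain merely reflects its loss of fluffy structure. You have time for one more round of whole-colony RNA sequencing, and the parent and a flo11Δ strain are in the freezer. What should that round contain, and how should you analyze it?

Build cis3Δ, sequence it with the other strains, and rest your answer on it. Both cis3Δ and flo11Δ make F45 smooth, but expression stays much nearer the parent's in cis3Δ. With flo11Δ alone, you could concede changes to smoothness that it cannot produce by itself.

Use two independent isolates per deletion. Grow everything together for four days on YPD with 2% glucose, check smoothness, and collect replicates. Calculate changes from the same-batch parent, omitting any extra chromosome from normalization and halving its values. Compare magnitudes among your strain's most affected genes, as a global correlation can conceal the contrast. Under other conditions, first make sure cis3Δ is smooth and keeps most FLO11 expression.

Tell the reviewer that the source of the contrast is not established. Flo11 feedback is one possibility. Cell packing is another, and would mean cis3Δ might underrepresent internal architecture. Present changes of like size and direction in all smooth strains as candidate effects of visible smoothness, and list those matching only flo11Δ as reproduced by FLO11 deletion.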